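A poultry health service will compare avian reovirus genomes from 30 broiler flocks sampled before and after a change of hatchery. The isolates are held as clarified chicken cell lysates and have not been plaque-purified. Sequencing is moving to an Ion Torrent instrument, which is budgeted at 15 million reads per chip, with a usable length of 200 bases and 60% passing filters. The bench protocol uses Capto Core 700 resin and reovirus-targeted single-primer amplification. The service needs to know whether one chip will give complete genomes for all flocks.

Rationale. The viral share of a library is set before it reaches the sequencer, so changing instruments will not improve it. Resin and targeted amplification typically leave field isolates at only 1–5% viral reads. The resin traps molecules below about 700 kDa, so large host RNA probably travels with the virions, and amplification is not selective enough to exclude it. We will therefore deplete host rRNA from every sample, which usually raises the share above 50%.

Preparation will follow this order.

1. We will treat each lysate with two rounds of resin and extract RNA from the unbound fraction.
2. Before reverse transcription, we will hybridize DNA probes against chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, remove the probes with DNase I, and clean up with beads.
3. We will make cDNA, perform the single-primer amplification, and prepare barcoded libraries.

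Allocation. We will target 200× mean depth, which should give about 30× on every segment.

Raw reads per isolate = 200 × 23,500 / (200 bases × 0.6 × viral fraction).

Because these isolates are uncharacterized, we will assume 10% viral reads after depletion. Each then needs about 390,000 reads, and all 30 need about 12 million, leaving some room for uneven pooling. Without depletion, a 2% share would require about four chips.

Pilot. The expected shares rest on limited evidence, so we will first map reads from several of our field isolates to chicken and reovirus and revise the allocation. A culture-adapted vaccine control will not guide pooling, because it can perform well without depletion.

Acceptance. We will remove host reads, assemble de novo, and require ten segments totaling about 23.5 kb. Coverage will be inspected per segment, since a high mean can conceal gaps. Oversized assemblies with divergent, well-covered copies of a segment will be flagged as possible mixtures for plaque purification or deeper sequencing.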